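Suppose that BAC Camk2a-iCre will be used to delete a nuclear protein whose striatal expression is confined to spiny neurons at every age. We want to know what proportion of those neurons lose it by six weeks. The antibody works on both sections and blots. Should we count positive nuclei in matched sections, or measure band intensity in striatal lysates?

Either measurement assigns a loss to one cell type in mixed tissue. That can go wrong because a driver may irreversibly alter rare neighbors as well. Indeed, this line recombines in about 80% of striatal cholinergic interneurons, and can remove most of the striatal staining for a protein concentrated in them.

For that to matter, however, the interneurons must have the protein to lose. These never express it, so recombination in them subtracts nothing from the signal.

Choose the counts, since the question concerns a proportion of cells and a blot measures an amount of protein. Compare positive nuclei per square millimeter with Cre-negative littermates, and assign the difference to spiny neurons.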